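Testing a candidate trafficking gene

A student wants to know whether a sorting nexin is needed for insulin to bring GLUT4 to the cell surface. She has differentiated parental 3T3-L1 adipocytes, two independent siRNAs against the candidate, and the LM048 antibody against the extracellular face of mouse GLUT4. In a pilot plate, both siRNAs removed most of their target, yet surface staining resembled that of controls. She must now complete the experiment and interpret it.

A negative knockdown needs special care when the signal comes from an added, tagged GLUT4. Such a reporter can have normal localisation, near-native expression and normal inhibitor sensitivity while missing effects on the cell's own transporter. The evidence is limited to one construct and cell model, but it justifies comparing a knockdown panel in reporter and parental cells, with transferrin receptor as a control cargo.

This student is already staining endogenous GLUT4 in parental cells. She has no reporter to qualify and can follow the ordinary procedure.

1. Transfect the adipocytes with each candidate siRNA and a non-targeting control. Include Rab10 siRNA as a positive control and GLUT4 siRNA to check antibody specificity. Confirm depletion in matched wells.
2. Serum-starve the cells, then give zero, 0.5–1 nM or 100 nM insulin for 20 minutes. Use bicarbonate-buffered medium, since HEPES alone lowers sensitivity and reproducibility.
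3. Stain the cells live, cold and without glucose, and fix them afterwards. LM048 depends on the transporter's conformation and binds nonspecifically inside permeabilised cells.
4. Check that maximal insulin raises control staining roughly fivefold, that GLUT4 siRNA reduces staining, and that Rab10 siRNA weakens the insulin response.
5. Measure total GLUT4 with a suitable separate antibody. Report surface and total values individually, because loss of the protein can cancel out of their ratio.
6. At each dose, calculate response = knockdown signal / non-targeting signal. Repeat in independent differentiations and report confidence intervals.

If the controls work and both siRNAs give responses tightly grouped around one, she can conclude that this degree of depletion does not appreciably alter surface GLUT4 under these conditions. As with any knockdown, residual protein or a redundant relative could sustain function, and those are reasonable possibilities to consider next.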